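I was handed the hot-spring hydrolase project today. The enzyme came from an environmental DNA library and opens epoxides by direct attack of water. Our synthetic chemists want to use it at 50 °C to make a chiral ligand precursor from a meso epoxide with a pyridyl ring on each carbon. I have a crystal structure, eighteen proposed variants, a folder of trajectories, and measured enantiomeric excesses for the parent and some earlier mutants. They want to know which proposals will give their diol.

My first impulse is to count near-attack conformations, but both reacting carbons carry aromatic rings. Simulated water stops around 2.8 Å from carbon, while the transition state lies near 2.4 Å. The deciding clashes and ring alignment seem to emerge over that last stretch. My counts could converge perfectly and still be a coin toss, and the substrate's symmetry won't protect me in a chiral pocket.

So I need both transition states for as many variants as I can afford, with none dropped because of its counts.

I'll cut out 300–350 atoms covering the substrate, water, catalytic residues and pocket lining. I'll set protonation from the mechanism, cap severed bonds with hydrogens and freeze selected boundary atoms. Then I'll optimize the reactant complex and the transition state for attack at each carbon with B3LYP-D3(BJ)/6-31G(d,p), trying other substrate orientations too. At that level I'll get frequencies, zero-point energies and SMD solvation with a dielectric constant of 4. Both corrections go onto 6-311+G(2d,2p) single-point energies.

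My ranking quantity is ΔΔE = E(unwanted transition state) − E(wanted transition state), giving ee ≈ tanh(ΔΔE/2RT), with RT = 2.69 kJ/mol at their temperature. I want a large positive gap and a manageable barrier above the reactant complex, since a selective enzyme may be slow.

I should inspect side-chain clashes, contacts under about 2.7 Å between the attacking oxygen and ring hydrogens, and attack angles far from 145°. The dihedral between the epoxide C–C bond and the attacked carbon's ring should ideally be near zero. None of these explains everything, so energies decide.

This approach has only narrow, retrospective support. I'll therefore run the parent and known mutants of opposite preferences first, require the reversals to come out correctly, and use the errors to define ties. I'll tell the chemists to trust the direction more than the percentage.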